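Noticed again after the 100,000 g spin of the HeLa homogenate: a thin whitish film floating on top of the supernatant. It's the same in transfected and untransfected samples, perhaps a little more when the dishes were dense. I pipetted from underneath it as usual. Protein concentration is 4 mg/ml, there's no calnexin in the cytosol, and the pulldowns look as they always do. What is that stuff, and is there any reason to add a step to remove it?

That's almost certainly fat, mostly lipid droplets released when you homogenized the cells. Their triglyceride and cholesterol ester cores are less dense than the buffer, so they float while the membranes pellet. Dense dishes give you more material, and crowded cells often store more lipid too.

There's no reason to add a step. The film is independent of transfection, your cytosol is free of calnexin, and the pulldowns are behaving, so pipetting from underneath is all it needs. A fine gel-loading tip helps, as does leaving the last bit of supernatant behind and wiping the outside of the tip before dispensing.

It would only matter if you began studying lipid droplet proteins or lipid binding, or if carryover made the cytosol cloudy. In that case, spin the collected cytosol for 10 minutes at top speed in a cold microfuge and draw from underneath again.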